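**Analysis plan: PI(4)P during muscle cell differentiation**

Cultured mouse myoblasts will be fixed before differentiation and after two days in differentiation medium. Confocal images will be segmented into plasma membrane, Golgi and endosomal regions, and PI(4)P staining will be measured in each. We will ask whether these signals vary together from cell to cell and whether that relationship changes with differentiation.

Antibodies need different detergents for surface and Golgi PI(4)P, which prevents paired measurements. We will therefore use purified, dye-labelled SNAP-P4C with its full protocol.

Cells will receive 37°C fixative (4% paraformaldehyde, 0.2% glutaraldehyde, PBS) for 20 minutes at room temperature, two rinses, and 20 minutes in 50 mM ammonium chloride in PBS. On ice, they will be washed in buffer (10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂, pH 7.2), stained for 45–60 minutes in buffer containing 500 nM probe, 0.5% saponin and 5% BSA, and washed three times. Post-fixation in 2% paraformaldehyde in PBS, for 10 minutes each on ice and at room temperature, will precede quenching, rinsing and mounting.

Coverage of all three pools is established in HeLa cells, so we will check each in myoblasts with compartment markers. GSK-A1 and PI4KIIIβ-IN-10, given separately at 100 nM for 30 minutes before fixation, should lower surface and Golgi signal respectively against vehicle. Verified pools will then be correlated across cells, without treating brightness ratios as lipid ratios.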